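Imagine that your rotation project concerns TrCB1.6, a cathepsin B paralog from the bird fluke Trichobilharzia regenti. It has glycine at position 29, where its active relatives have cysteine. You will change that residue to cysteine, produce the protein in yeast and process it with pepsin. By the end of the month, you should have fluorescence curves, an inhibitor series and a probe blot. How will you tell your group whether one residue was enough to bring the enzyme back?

Most of you would ask for cleavage that E-64 wipes out, plus a DCG-04 band, and you would throw away a real rescue. Restored TrCB1.6 is active, but roughly a third of its activity persists at 100 µM E-64. Nobody knows why. It gives no probe band, and it is unstable, probably because it digests itself.

So your reference has to be the glycine parent. Set up three tubes: mutant, parent and a mock with pepsin alone. Treat them alike, at pH 4 and room temperature, with one unit of immobilized pepsin for every 3.3 µg of protein. Stop with 10 µM pepstatin A. Choose the duration from a time course, and sample early, because the peak comes within five minutes. Brief activation isn't known to cure the instability, so see how quickly activity fades, and try going straight to the reader.

Give 70 nM enzyme 25 µM Z-Phe-Arg-AMC and 2 mM DTT, and record for half an hour, scanning around the optimum of pH 6. Don't substitute Z-Arg-Arg-AMC, which this mutant doesn't cut.

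Now ask about inhibition separately. Incubate 30 nM enzyme for fifteen minutes with E-64 from 0.01 to 100 µM. Your vehicle control waits fifteen minutes too, or you will credit the inhibitor with simple decay.

Could the leftover activity belong to another protease class? Leave E-64 in, and pretreat mutant and parent either with iodoacetamide in excess over DTT or with mixed serine, metallo and aspartic protease inhibitors. Verify that the mix spares an active cathepsin B. If only iodoacetamide lowers the rate, that supports a resistant cysteine enzyme. If the mix inhibits, neither does, or the parent is active, purify again.

Otherwise, with cleavage in the mutant and background in both controls, tell your group that one residue was enough.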